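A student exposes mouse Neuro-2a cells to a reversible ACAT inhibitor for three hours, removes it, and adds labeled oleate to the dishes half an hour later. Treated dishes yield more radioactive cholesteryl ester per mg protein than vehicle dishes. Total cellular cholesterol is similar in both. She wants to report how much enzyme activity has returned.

Question 1: Has she shown full recovery?

No. Cholesterol accumulates locally while ACAT is blocked, inflating later labeling without necessarily changing the cellular total.

Question 2: What should she measure?

She should solubilize cells with CHAPS, mix 10 µL lysate into 100 µL phosphatidylcholine/taurocholate micelles carrying excess cholesterol (1.8 mM), and supply labeled oleoyl-CoA for ten minutes at 37°C. Recovery is the blank-corrected cholesteryl ester count after TLC, per mg protein, as a percentage of identically washed vehicle.

Question 3: Could detergent and dilution erase the inhibition?

Inhibition can survive both, but she must confirm that unwashed cells give dose-dependent inhibition with her compound.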